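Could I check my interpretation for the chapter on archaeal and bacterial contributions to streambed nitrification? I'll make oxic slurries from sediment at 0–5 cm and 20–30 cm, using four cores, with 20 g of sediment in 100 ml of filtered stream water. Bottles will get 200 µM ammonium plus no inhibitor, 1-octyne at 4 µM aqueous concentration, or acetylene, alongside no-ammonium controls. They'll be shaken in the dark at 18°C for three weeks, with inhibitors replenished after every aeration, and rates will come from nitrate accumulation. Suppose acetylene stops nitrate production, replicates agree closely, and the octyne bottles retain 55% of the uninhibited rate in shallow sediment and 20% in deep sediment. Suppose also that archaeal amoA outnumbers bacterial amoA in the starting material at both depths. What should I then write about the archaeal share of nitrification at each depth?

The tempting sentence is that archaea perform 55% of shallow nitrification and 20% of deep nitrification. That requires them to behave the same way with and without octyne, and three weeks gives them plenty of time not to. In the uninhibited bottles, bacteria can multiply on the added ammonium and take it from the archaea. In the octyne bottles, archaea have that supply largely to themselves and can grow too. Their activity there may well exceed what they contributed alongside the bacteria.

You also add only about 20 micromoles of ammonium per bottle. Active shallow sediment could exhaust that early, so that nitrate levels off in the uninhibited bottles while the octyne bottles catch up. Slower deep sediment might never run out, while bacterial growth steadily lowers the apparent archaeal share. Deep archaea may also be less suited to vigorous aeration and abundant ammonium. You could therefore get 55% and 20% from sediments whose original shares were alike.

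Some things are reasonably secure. Acetylene argues against a heterotrophic source of nitrate, and you can limit growth and exhaustion effects by using early rates. Yet even an early rate is archaeal only if octyne silences the bacteria, and none of your controls tests that. Suppose archaea did nothing, while bacteria kept 55% of their activity in shallow sediment and 20% in deep sediment. You would see exactly these results. That is a real risk, because sediment can bind a hydrophobic inhibitor, and neither binding nor bacterial sensitivity need be equal at the two depths.

I would therefore write, "Slurries retained 55% and 20% of their nitrification under octyne. Because bacterial inhibition may have been incomplete, these are upper bounds on the archaeal shares in the shallow and deep slurries, and their difference need not reflect archaea."

When you run the bottles, save sediment from the beginning and end of each treatment for bacterial amoA counts. Growth under octyne beyond that under acetylene would expose escape. Make that check separately for each depth before attributing any percentage to archaea.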